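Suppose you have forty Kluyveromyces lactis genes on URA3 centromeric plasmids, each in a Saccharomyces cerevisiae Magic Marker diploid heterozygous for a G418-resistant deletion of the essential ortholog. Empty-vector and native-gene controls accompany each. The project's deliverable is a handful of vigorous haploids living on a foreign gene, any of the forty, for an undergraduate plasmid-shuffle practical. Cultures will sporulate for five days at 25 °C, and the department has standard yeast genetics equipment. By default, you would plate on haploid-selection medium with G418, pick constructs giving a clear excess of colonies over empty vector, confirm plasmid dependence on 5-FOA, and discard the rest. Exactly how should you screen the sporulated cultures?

I need perhaps five good strains from forty candidates, so missing a weak complementer costs me almost nothing. K. lactis is a fairly close relative of S. cerevisiae, and I would expect most of its essential genes to substitute. That is a guess, but even a success rate of one in four gives me ten.

Could poor sporulation hide them? This background sporulates inefficiently, but if only 2% of a million plated cells have formed tetrads after five days, I have 80,000 spores. One in eight carries the right mating type, the haploid-selection marker and the deletion, leaving 10,000. Even if only half inherit the plasmid, a good complementer gives thousands of colonies, so I have ample margin without longer sporulation or spore enrichment.

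False positives matter more, because a diploid that escapes selection, or a spore disomic for the relevant chromosome, can resist G418 while retaining the native gene. These require uncommon recombination or segregation events, so they should be well below true rescue, and each empty-vector plate measures that background directly. If I pick one anyway, it can lose the plasmid and will grow on 5-FOA. Centromeric plasmids are lost at roughly a percent per division, so a patch of such cells will contain thousands of survivors, easily distinguished from the occasional resistant papilla in a dependent strain.

Tetrad dissection would resolve ambiguous constructs, but it would take days to recover genes I do not need. Selecting large colonies already favours the vigour the practical requires, and the 5-FOA test checks the very behaviour the students will see.

I see little risk of ending up with too few strains or the wrong ones, so I would keep the default. I would plate equal amounts on haploid-selection medium with G418, pick large colonies from constructs clearly exceeding empty vector, keep a handful that fail to grow on 5-FOA, and discard the rest.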